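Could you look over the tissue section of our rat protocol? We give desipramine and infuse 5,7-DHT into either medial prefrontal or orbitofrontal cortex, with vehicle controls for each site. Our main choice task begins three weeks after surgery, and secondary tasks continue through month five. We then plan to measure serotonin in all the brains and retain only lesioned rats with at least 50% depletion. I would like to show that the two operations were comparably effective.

A quick reading of those final assays could tell you that the medial prefrontal surgery worked and the orbitofrontal surgery failed, even if both worked well. Your cutoff might then discard nearly the whole orbitofrontal group. Both regions can lose roughly 80 to 90% of their serotonin at three weeks, but the raphe cell bodies largely survive and levels climb again. Beyond three months, expect orbitofrontal tissue to be near sham and medial prefrontal tissue to remain partly depleted.

First, delete the cutoff. Use month-five concentrations only to describe recovery.

Second, add animals dedicated to neurochemistry, with identical surgery and separate shams for each site. Take their brains at week three, when the choice task starts. This is the tissue in which to compare your two procedures, although it cannot certify individual behavioral rats.

Third, calculate their number as approximately 16 × (SD/difference)² + 1 per group, which gives 80% power at a two-sided alpha of 0.05. An assumed SD of 40 percentage points and an 80-point loss give five. Insert your laboratory's SD and add a margin for attrition. That number detects each lesion, but showing that the two are closely equivalent would take more.

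Fourth, date each secondary task from surgery. Bring forward any that are essential, and schedule another collection for any claim that depends on depletion persisting. Otherwise, a late difference between the regions could just reflect unequal recovery.

Finally, establish selectivity by including noradrenaline, dopamine and adjacent cortex, with raw concentrations tested against shams. Do not use one region as the other's control, because orbitofrontal lesions can raise medial prefrontal serotonin.

The timing I have given rests on thin evidence, so check it with a pilot at your own dose.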